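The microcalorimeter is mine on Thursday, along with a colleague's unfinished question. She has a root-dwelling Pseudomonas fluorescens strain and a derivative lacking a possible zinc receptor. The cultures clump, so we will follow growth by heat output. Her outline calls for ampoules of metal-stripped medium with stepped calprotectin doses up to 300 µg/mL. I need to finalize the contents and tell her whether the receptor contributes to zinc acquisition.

Heat will tell me that growth slowed, but not which metal ran out. Calprotectin binds manganese too, so stripped medium could give two equally feeble traces even if the receptor matters. I need zinc to be the sole shortage. All the main ampoules will get 25 µM manganese and no zinc supplement, with calcium, magnesium and iron restored. Our strongest dose captures 300/24, or 12.5 µM, manganese, leaving plenty. Reports from other groups are mixed, so my first run will check that both strains tolerate the supplement and whether zinc closes any gap.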